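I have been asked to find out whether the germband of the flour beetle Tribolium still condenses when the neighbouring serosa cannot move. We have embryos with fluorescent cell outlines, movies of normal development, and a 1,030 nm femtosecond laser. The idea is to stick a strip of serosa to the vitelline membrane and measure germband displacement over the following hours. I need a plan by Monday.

My first decision is depth. I would instinctively aim into the bright cells, but in early Drosophila, focusing just 2–5 μm below the tissue surface gives an attachment that resists and then lets go. Focusing where epithelium meets vitelline membrane holds throughout mesoderm invagination, presumably because the two fuse. If my strip came loose unnoticed, I could wrongly conclude that condensation needs no serosal movement.

That rule comes from practical experience in flies, without measured holding times, so I must recalibrate for beetles.

I will find where the serosa touches the membrane, focus on that contact, and refocus along the strip as the egg curves. My starting point will be the fly settings: 50 MHz, about 200 mW at the filled back aperture of a 1.1 NA water objective, and 40 ms exposures.

A brief pilot could pass a weak bond, so I will follow every embryo through all of condensation, using kymographs across the strip. If the treated cells resume moving, the constraint ends at that frame, and depth is the first thing I will correct.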